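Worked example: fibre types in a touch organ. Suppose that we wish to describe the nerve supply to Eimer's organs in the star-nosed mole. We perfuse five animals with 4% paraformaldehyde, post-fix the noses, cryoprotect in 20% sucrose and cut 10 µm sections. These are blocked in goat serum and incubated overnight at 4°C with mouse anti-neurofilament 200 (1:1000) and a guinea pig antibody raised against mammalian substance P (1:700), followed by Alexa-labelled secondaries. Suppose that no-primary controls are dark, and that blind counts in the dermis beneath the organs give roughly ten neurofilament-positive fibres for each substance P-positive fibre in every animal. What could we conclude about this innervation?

An antibody recognises a short stretch of its target, so its usefulness in an unusual species depends on whether that stretch is conserved. Could poor binding make the mole's substance P fibres look scarce? That would require an altered peptide, but its eleven residues are essentially invariant among mammals, and fibres stain here in every animal. The dark controls also exclude stray secondary binding.

We can therefore conclude that neurofilament-rich, presumably myelinated fibres outnumber substance P fibres by about ten to one beneath the organs. This fits a nerve supply devoted mainly to touch, with a small substance P-containing component that probably serves nociception.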